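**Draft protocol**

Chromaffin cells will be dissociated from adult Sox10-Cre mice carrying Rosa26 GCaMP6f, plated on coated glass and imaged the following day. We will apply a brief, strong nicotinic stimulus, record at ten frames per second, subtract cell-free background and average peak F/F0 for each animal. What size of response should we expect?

**Comments**

Glial labelling is the usual objection to this driver, but it is chiefly a concern in slices, and glia go undetected in short-term cultures like yours.

Averaging ratios across cells assumes that each baseline mostly represents the indicator. Where the indicator is scarce, a cell's own light can take over the denominator and flatten the response. This is probably why patchy TH-Cre labelling yields faint chromaffin cells with about sevenfold smaller ratios but normal timing.

Such distortion requires a poorly labelled population. Your driver, Sox10-Cre, labels essentially all chromaffin cells and gives consistently large responses in this preparation. Expect something near sixteenfold, with the exact value depending on your stimulus and optics, and proceed as drafted.

1. Subtract the cell-free background from each trace.
2. Divide the peak by the mean prestimulus fluorescence.
3. Average the cells within each mouse, then summarise across mice.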